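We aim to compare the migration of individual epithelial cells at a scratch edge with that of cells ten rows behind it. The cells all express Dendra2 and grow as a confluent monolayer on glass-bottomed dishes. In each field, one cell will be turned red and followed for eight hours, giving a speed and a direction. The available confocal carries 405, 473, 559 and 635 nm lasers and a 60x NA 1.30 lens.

Most people would first try a brief 405 nm scan inside the chosen cell, and that is right here. Violet light causes trouble in stacked tissue, where its cone also converts cells above and below the target, and primed conversion with blue and red light is then worthwhile. This culture is one cell thick, so the cone crosses only glass and medium outside the target. We will convert a small central region at low 405 nm power, confirm that adjacent cells remain green, and compare speed and direction between the two positions.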